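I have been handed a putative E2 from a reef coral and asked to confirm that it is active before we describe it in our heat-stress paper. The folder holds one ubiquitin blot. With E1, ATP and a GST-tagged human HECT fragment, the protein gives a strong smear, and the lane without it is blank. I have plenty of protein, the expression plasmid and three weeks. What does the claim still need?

That blank lane removed the protein along with its chemistry. Even an unchargeable E2 variant can support a smear with truncated HUWE1. Evidence for that is thin, so I'll check my own fragment. First I'll charge the E2 without ligase, looking for an 8.5 kDa shift that reduction removes. Then I'll compare equal amounts of wild type and a folded catalytic Cys-to-Ala mutant. I can claim transfer only if charging works and the smear needs the cysteine. If it's Ubc13-like, I'll charge it alone, assay with and without its partner, and seek monoubiquitination and free chains before calling it inactive.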